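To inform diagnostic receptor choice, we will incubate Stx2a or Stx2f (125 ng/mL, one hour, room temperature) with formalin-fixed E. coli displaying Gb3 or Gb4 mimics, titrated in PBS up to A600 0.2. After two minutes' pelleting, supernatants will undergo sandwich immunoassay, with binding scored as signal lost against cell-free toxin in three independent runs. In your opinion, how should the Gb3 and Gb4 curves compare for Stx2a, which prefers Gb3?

Let's start with what we measure: toxin that stays in the supernatant and is recognised by both antibodies. Anything that removes it looks like binding, so we should ask what cells with no receptor would do.

Toxin could stick to the fixed bacteria. At A600 0.2, though, we have roughly 10⁸ cells per mL, a tiny pellet that traps negligible liquid, and washed, fixed cells have mostly hydrophilic LPS surfaces with little reason to capture this soluble protein tightly. To erase the preference, sticking would have to remove most of the toxin at densities where Gb3 is only starting to work. That is unlikely, and both strains should share that background. We would expect a receptor-negative strain to give a nearly flat line, and including one would tell us whether a small Gb4 signal is real.

Could we instead run out of receptor? We have about 2 nM toxin, or roughly 10,000 molecules per cell at the top density, against around a million LPS molecules per cell. Even partial display gives enough capacity, and formalin largely spares these sugars. That excess may let weaker binding show at high densities, so the rising parts of the curves are the most informative.

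We should therefore see Stx2a signal fall at lower cell densities, and fall further, with Gb3. Plotted as percentage bound, Gb3 rises earlier towards a plateau, while Gb4 stays low or shifts well to the right. For Stx2a capture, we would choose Gb3.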